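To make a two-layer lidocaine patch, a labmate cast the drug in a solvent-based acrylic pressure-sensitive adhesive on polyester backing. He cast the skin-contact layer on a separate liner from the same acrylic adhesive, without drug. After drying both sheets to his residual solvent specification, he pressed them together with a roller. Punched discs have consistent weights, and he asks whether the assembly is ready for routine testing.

Yes, he can go ahead. Joining finished sheets causes trouble when one is a cured silicone gel, which grips acrylic weakly and may be left behind when the patch comes off. Such a gel should be applied as a liquid and cured on the dried matrix. Here, however, both layers are the same acrylic pressure-sensitive adhesive. They bond readily under pressure, and there is no silicone cure to manage. Roller lamination is the normal choice, so he should proceed with the usual peel, content and release tests.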